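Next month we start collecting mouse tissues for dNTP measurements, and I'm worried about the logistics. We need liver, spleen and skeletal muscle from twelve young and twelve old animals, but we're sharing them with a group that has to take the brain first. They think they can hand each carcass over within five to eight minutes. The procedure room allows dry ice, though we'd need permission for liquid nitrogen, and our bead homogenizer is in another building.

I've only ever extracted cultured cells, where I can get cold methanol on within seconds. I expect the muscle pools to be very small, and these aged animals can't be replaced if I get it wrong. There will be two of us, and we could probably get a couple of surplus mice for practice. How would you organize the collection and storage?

I'd negotiate to take the body immediately after decapitation while they work on the head. Ischemia changes nucleotide pools within seconds to minutes, so that delay is your biggest risk. Confirm that they aren't perfusing.

1. Request liquid nitrogen now and freeze-clamp with precooled tongs. Failing that, flatten tissue between metal blocks chilled on dry ice.
2. Rehearse on the surplus mice, freezing pieces immediately and at two, five and eight minutes. Run the full assay to learn what delay costs and how much muscle you need.
3. Have one person dissect while the other freezes and records times. Take liver, spleen, then the same muscle each time, aiming for two minutes overall.
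4. Collect duplicates where possible, roughly 30 to 50 mg of liver, half a spleen and 100 mg of muscle each, into prelabeled, chilled tubes. Weigh them frozen.
5. Alternate young and old animals, keeping euthanasia method and time of day consistent.
6. Transport on dry ice and store at minus 80, with duplicates in separate freezers. Homogenize straight from frozen in cold 80% methanol, in age-balanced batches with internal standards. The distant homogenizer then won't matter.

If early handover is impossible, use one fixed delay for every animal and measure ATP, ADP and AMP to track ischemia. Should muscle dNTPs become undetectable in the pilot, ask to take one hindlimb first.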